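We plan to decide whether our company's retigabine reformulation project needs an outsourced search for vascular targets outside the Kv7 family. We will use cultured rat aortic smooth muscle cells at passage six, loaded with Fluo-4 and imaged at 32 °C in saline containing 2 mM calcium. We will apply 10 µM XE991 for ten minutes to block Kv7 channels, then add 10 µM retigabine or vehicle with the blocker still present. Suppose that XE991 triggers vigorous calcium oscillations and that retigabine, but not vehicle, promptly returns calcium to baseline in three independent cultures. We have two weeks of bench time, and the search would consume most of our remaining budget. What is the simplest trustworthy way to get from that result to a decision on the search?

Does retigabine working in XE991 prove a target outside Kv7? Only if the block is complete and stays complete. The oscillations suggest that enough channels closed to depolarise the cells, which does not mean that all did.

Could Kv7 alone then produce my result? It could. XE991 inhibition favours activated channels and may be incomplete after ten minutes near resting voltage. Retigabine shifts activation negatively, and in a cell with high input resistance, opening a few spared channels might stop the oscillations. Three cultures would reproduce that just as faithfully as an off-target effect.

What about bleaching, spontaneous rundown or an addition artefact? The vehicle shares all three, so I dismiss them.

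Would more XE991 settle it? A surviving response would leave the same doubt. I would rather remove the means by which any potassium channel opener works. In about 60 mM external potassium, the membrane sits near a depolarised potassium equilibrium potential, so opening Kv7 cannot repolarise it enough to stop calcium entry. Inhibition of calcium channels should still show.

Could that test hide a real outside target? Yes, it could miss another potassium channel or an effect on store release. A negative result therefore needs a companion comparison, namely whether a chemically different Kv7 opener, such as ML213, also silences the XE991 oscillations.

What do I commit to? I would hold the money and spend the fortnight on those two comparisons in three cultures, with XE991 present throughout. I would test retigabine against vehicle on the calcium plateau in 60 mM potassium, substituted for sodium, and ML213 against retigabine in normal saline. My one precaution is to finish the high-potassium runs with nifedipine, confirming that the signal can fall.

If retigabine lowers the plateau, I would commission the search, starting with L-type calcium channels. If it does not, and ML213 mimics it, I would decline. If neither happens, the result is unexplained and would not yet justify most of the budget.

Which do I expect? I lean only modestly towards residual Kv7 activity, since calcium channel inhibition is plausible at 10 µM. I am confident that the original result cannot separate them.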